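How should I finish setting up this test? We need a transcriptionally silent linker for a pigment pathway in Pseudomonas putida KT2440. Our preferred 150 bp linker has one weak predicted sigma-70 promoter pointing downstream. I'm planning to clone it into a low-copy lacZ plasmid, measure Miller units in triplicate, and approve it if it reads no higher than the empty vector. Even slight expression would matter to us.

Comparing against the empty vector assumes that the linker leaves the background unchanged, and your design never tests that. In E. coli chromosomal lacZ fusions, the no-insert reading can be about twice a fragment's background, so an active fragment can look silent. It isn't known whether this extends to a Pseudomonas plasmid, which makes it worth checking before you approve anything.

Make a second linker with thymine replacing the conserved −11 adenine in the predicted −10 element. Keep its length and cloning junctions identical. Assay both versions and the empty vector together in KT2440, starting from at least three independent cultures each.

Subtract the mutant mean from the original mean, and take the square root of their summed squared standard errors as the error. Without this comparison, a match to the empty vector leaves the linker's status unresolved.

If there is no drop, record no activity detected from that element and map start sites to look for others. If there is a repeatable drop, the linker is driving transcription, and you should replace or redesign it.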